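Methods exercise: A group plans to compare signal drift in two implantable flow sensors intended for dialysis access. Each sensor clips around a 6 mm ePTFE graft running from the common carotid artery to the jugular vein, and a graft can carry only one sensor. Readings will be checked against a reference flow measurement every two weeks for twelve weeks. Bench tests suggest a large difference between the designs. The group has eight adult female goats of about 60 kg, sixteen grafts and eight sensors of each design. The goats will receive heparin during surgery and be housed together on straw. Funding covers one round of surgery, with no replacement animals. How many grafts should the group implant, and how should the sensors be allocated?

Eight goats, sixteen grafts and eight sensors of each design invite a paired experiment, with one design on each side of every neck. Pairing would remove much of the variation between animals. It assumes, though, that the animal can tolerate the second graft about as well as the first, so consider what these vessels supply.

A goat's brain receives its blood mainly from carotid branches, through a network at the skull base. Unlike a human or dog, it gets little direct supply through the vertebral and basilar route. A 6 mm graft is a large, low-resistance leak from artery to vein. With one graft, the opposite carotid can compensate. With two, pressure could fall on both sides while both jugular veins receive arterial inflow, hindering drainage from the head.

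Would keeping the carotids open be enough? Not necessarily, because a shunt can draw blood backward from the artery beyond it, including blood arriving through collaterals. Heparin limits clotting during surgery but does nothing about diverted flow. Neurological injury, head swelling and cardiac strain are therefore plausible risks, and they could affect several irreplaceable animals together, although results differ between labs on whether bilateral grafts impair drainage enough to harm the brain.

What does giving up pairing cost? Four animals per design is few, and repeated readings do not increase that number. However, each sensor is compared with a reference, which removes much of the variation in true flow, and the expected difference is large. Thrombosis could shorten some records, but earlier readings would still inform their drift. Shared straw housing affects both designs alike and should not bias the comparison.

I would implant eight grafts, one per goat on the same side, randomly assign four goats to each design, and compare drift slopes with the goat as the unit. Confirm patency at every reference measurement so that graft failure is not mistaken for drift. I am moderately confident in this choice, since bilateral harm is uncertain but would leave no second attempt.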